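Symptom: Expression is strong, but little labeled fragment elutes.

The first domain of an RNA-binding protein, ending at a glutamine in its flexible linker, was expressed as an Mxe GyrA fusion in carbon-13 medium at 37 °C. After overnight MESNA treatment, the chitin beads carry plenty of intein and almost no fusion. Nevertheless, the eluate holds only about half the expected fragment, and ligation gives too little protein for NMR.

Likely cause: The junction hydrolyzed during growth. Free intein still binds chitin, so the beads suggest successful thiolysis even though the missing fragment left in the flow-through. Gln, Lys and Arg all carry this risk despite their good table rankings.

Diagnosis: Run freshly harvested cells on a gel without thiols. Calculate the fraction lost as A/(A + B), where A is free intein intensity divided by its mass and B is fusion intensity divided by its mass.

Remedy: Move the junction to a linker Gly, or substitute Gly if tolerated. Expect losses of roughly a tenth or less. Gly may also ligate better than Gln, though that evidence is thin. Express at 25 °C for about six hours, bind without thiols, and cleave for at least 12 hours at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Expression at 18 °C is a fallback, but it produces less protein, so compare intact fusion per liter.

Verification: Gly has not worked equally well in every lab. Before using more isotope, repeat the diagnosis, inspect the beads for uncleaved fusion and trial-ligate near 1 mM if solubility allows.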